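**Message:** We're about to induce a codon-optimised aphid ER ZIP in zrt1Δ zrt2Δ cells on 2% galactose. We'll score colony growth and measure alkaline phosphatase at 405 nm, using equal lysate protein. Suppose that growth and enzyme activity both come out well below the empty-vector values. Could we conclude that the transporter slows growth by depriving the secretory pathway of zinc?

**Reply:** You would be watching only the departure side of a movement. What leaves one place turns up in another, so a fall at the source is expected whether the trouble lies there or at the destination.

Low phosphatase would indirectly suggest that zinc has left the secretory pathway. It would not tell you what that zinc does on reaching the cytosol. Surprisingly, an ER/Golgi ZIP appears able to deliver a harmful amount even in your uptake mutant. Only one transporter supports this, but your explanation could be backwards with both measurements correct.

Call the cause unresolved until you have tried rescue with TPEN, which binds zinc inside cells. Compare both strains on galactose with and without 20 µM, using less if the vector strain is inhibited. Better growth of the ZIP strain itself would favour cytosolic excess over depletion, and is easier to interpret than making sick cells sicker with zinc. To strengthen the case, add a ZRT1 promoter-luciferase reporter, whose signal should drop as cytosolic zinc rises. With TPEN rescue alone, write "consistent with zinc transport into the cytosol".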